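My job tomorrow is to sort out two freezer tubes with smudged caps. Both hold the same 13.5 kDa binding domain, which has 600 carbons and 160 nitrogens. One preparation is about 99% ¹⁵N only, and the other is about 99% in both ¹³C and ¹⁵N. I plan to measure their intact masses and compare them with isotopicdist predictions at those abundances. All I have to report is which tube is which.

How much accuracy does this take? Both preparations carry heavy nitrogen, so the difference comes from carbon. Going from about 1% to 99% ¹³C across 600 carbons adds roughly 590 Da.

I do remember that isotopicdist, with its abundances edited close to full ¹³C/¹⁵N labeling, can put protein peaks more than 15 ppm from where they belong. That matters when someone fits the two enrichments separately, because the answer rests on tiny centroid shifts and needs 1 ppm matching. For that job I would verify the simulator against the exact fully labeled mass.

Here I'm only naming tubes. At around 14 kDa, 15 ppm is about 0.2 Da, and even 50 ppm is only 0.7 Da. Neither could confuse two species nearly 600 Da apart, so changing software would gain me nothing.

I'll run isotopicdist as planned, deconvolve both spectra, and compare the envelope centers with the predictions. The lighter tube gets marked as nitrogen only, the heavier one as double labeled, and both go back in the freezer.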